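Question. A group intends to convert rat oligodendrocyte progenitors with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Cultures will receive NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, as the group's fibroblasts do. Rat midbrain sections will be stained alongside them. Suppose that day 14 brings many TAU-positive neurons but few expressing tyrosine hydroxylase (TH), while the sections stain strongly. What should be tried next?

Model answer. A faulty TH antibody is the natural suspect, but the strongly stained sections argue against it.

The starting material has changed while its treatment has stayed the same. Because materials differ in their working ranges, a setting that serves one can hold another back. In enzymatic tagging of accessible DNA, for example, heating improves promoter signal from fixed nuclei but worsens it from unfixed ones, possibly because crosslinks are protective.

Here the medium is the carried-over setting. It may be depressing the TH count, inviting the false conclusion that these progenitors can become neurons but not dopaminergic ones.

Conversion medium should be chosen by starting cell. Fibroblasts benefit from CHIR99021, but human glial progenitors give about twelve times the TH efficiency when moved from this recipe to B27/Neurobasal without the five additives. General neuronal yield can conceal that difference.

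Whether rat cells agree must be tested. Keep doxycycline at 2 µg/mL and retain growth factors. From day 3, compare both bases with all additives, without CHIR99021, and with none, using independent preparations. On day 14, choose by TH cells per well and as a fraction of TAU-positive neurons.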